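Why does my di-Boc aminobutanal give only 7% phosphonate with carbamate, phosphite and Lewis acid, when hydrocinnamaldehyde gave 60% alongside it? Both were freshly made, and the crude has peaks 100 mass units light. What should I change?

Most likely the Lewis acid is removing a Boc group, which accounts for the 100 mass units. The resulting NH can close onto the aldehyde as a five-membered hemiaminal, so avoid mono-Boc too. Your hydrocinnamaldehyde result suggests the reagents are fine.

Boc also falls off in the mass spectrometer, so check that the light peaks have their own retention times. Then stir the aldehyde with catalyst alone for an hour and take an NMR. Loss of the aldehyde signal and half the tert-butyl integral would support this explanation. Check the untreated aldehyde too, in case the damage happened during oxidation.

I'd switch to 4-azidobutanal, which has no Boc to lose or NH to cyclise. This works for the lysine homologue, but pilot it for your shorter chain. Oxidise 4-azidobutan-1-ol with Dess-Martin periodinane, then condense overnight at room temperature, using catalytic copper(II) triflate in dichloromethane for triphenyl phosphite. Substituted phosphites may need another catalyst and solvent. Release the amine with polymer-supported triphenylphosphine in wet THF for about three days.

Small azides can explode, so work small behind a shield and never distil them. Wash out inorganic azide before any contact with dichloromethane, acid or copper.

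Phthalimide is a fallback, but hydrazine deprotection can cleave aryl phosphonate esters, so test a portion first. Use your current conditions, or one equivalent each of benzyl carbamate and triphenyl phosphite in acetic acid at 80 to 85 °C for two hours, then try crystallising from cold methanol.

If your route needs Boc, install it after the reduction. Keep any mono-Boc phosphonate in your crude, as it should deprotect to the same amine.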